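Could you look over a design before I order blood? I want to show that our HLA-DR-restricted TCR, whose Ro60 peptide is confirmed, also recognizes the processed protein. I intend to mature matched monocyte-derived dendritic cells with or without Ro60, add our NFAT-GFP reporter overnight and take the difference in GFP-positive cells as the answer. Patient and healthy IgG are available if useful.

GFP appears when the receptor meets a stimulating ligand, whether or not you supplied it. A Ro60 reporter can turn on strongly with untreated dendritic cells, so your difference could be tiny even for a well-processed epitope. The cells' own Ro60 is one unproven explanation.

My plan would be as follows.

1. Save monocytes or PBMCs from the same blood, as they may give less background. Include untreated wells for every cell type.
2. Complex Ro60 with high-titer anti-Ro60 IgG for at least an hour, then dilute tenfold to 2 µg/mL protein and 20 µg/mL IgG. Control with unrelated complexes and Ro60 plus healthy IgG.
3. Incubate 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 PBMCs.
4. Compare anti-HLA-DR with isotype at 10 µg/mL, with and without antigen. This tests HLA-DR dependence only.

Your original comparison stands if untreated dendritic cells are quiet. If their signal is strong and blockable, hold on to the receptor and look for a blockable increase over controls on the cells that need loading to stimulate it.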